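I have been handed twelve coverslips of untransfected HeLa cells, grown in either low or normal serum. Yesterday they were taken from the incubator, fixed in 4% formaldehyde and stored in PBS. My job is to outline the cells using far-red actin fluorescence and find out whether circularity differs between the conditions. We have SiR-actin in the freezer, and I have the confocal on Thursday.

HeLa cells, SiR-actin and a shape measurement give me a moment's pause. In living cells, this probe stabilises filaments and can cause aggregates and blebs, even at 100 nM over six hours. With verapamil, blebbing can start within an hour. For a live experiment I would use the weaker-binding SiR-XActin.

These cells were fixed before meeting any probe, though. Blebbing needs a living, contractile cortex, so the stain cannot reshape them that way. SiR-actin is a good choice here, because its tight binding survives washing and it is the brighter of the two on fixed cells. I will use what we have.

1. I will code the coverslips so that I cannot tell which condition I am analysing, and set one aside as an unstained background control.
2. I will rinse them in PBS, permeabilise with 0.1% Triton X-100 for five minutes, and rinse again.
3. I will stain with 500 nM SiR-actin in PBS for about an hour in the dark. Verapamil has no purpose here, since fixed cells do not pump dye out.
4. I will wash three times in PBS and mount all the coverslips the same way.
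5. I will choose fields without regard to cell shape and image them with about 640 nm excitation, keeping pixel size and settings constant and avoiding saturation.
6. I will segment every image by the same rule, check some outlines against transmitted light, and exclude cells that are cut by the frame or cannot be separated from neighbours.
7. I will calculate circularity as 4π × area / perimeter², summarise each coverslip, and compare conditions with independent cultures as the replicates.

If one condition has more ragged outlines, I have no reason to blame the probe for producing them, and I can report the difference in the usual way.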